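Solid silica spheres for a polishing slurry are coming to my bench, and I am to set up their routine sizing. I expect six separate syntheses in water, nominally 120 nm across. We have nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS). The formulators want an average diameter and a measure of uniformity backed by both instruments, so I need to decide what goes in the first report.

NTA counts particles and DLS weights them by brightness, so the obvious move is to convert the counts to intensity weighting and report only that. I can't take the benefit for granted. In extruded phosphatidylcholine vesicles, thin-shell conversion does little for the means and leaves relative variance (RV) typically about 40% below the DLS polydispersity index (PDI). Polydisperse samples can then pass the 0.1 cutoff. Whether solid silica behaves similarly is unsettled, so I'll assume neither that shortfall nor an improvement. The same recordings let me calculate both versions.

First, I'll take three 1 min DLS runs per synthesis and fit them by cumulants, keeping the replicate diameters and PDIs.

Second, I'll record three 30 s NTA videos and remove short tracks, since they add spurious breadth.

Third, I'll recover the number distribution by iterative maximum likelihood, which spares me assuming a shape. All size bins start equal. Each round apportions every track among the bins according to current abundance times the likelihood of its mean squared displacement, then averages those portions. I stop once chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%.

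Fourth, with fractions p at diameters d, I'll calculate the mean M = Σpd and RV = Σp(d − M)²/M².

Fifth, I'll multiply each fraction by its scattering intensity at our DLS wavelength and angle, renormalize, and recalculate both figures. These particles are solid, so that calls for a solid-sphere Mie model.

Finally, I'll compare both means with the DLS diameter and both RVs with the replicate PDIs across all six syntheses. Only a converted RV that is consistently low and further from PDI will justify reporting number weighting alone. One that is as close or closer stays in. I'll therefore build the first report with three pairs of columns: DLS, unconverted NTA and converted NTA.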